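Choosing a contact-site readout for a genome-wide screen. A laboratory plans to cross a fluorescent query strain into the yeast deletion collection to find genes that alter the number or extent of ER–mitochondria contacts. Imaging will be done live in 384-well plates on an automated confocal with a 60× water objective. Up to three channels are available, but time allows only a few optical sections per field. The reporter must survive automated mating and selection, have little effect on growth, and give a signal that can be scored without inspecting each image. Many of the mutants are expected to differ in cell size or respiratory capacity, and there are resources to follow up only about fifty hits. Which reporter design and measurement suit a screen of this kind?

The best starting design is the ERMES subunit Mdm34 or Mdm12 tagged at its native locus, such as Mdm34-mNeonGreen, with Tom70-mScarlet for mitochondria and a cytosolic blue protein for segmentation. Puncta are easy to score, and an outer membrane marker does not depend on membrane potential for import. Avoid tagged Mmm1, which forms occasional foci away from mitochondria that could be miscounted as contacts. Integrate the reporters with selectable markers compatible with the cross, linking two where possible, and confirm normal tubules and growth on glycerol.

Measure mitochondria-associated puncta per unit of mitochondrial length within the same three to five sections, which largely corrects for cell size and partial sampling. Use integrated punctum intensity as a rough proxy for extent. Image at least 200 log-phase cells per strain in glucose, normalise to wild-type wells on each plate, and rank mutants after adjusting for size and mitochondrial morphology. Include petite and mdm12Δ controls (mdm34Δ for an Mdm12 reporter).

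Reimage the best 200 or so with full stacks and test their respiration before choosing fifty, so that petites do not dominate. Flag genes linked to the reporter loci, and confirm hits in fresh deletions.

This design can miss contacts independent of ERMES. A reversible proximity reporter such as splitFAST suits those better, but needs added dye and more validation. Conventional split GFP is a poor choice because its essentially irreversible assembly can stabilise contacts. Reserve electron microscopy for measuring extent in the strongest hits.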